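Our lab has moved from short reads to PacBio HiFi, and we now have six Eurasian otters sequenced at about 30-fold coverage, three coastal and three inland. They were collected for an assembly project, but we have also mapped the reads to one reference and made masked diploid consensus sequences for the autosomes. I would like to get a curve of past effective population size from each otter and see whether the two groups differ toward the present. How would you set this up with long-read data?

PSMC will work on those sequences, but accurate long reads do not protect it from false recent peaks caused by how time is divided. Breaking up the first interval is the usual cure, yet it can also put a peak into a previously clean curve. Your otters may respond in opposite directions, so choose the intervals animal by animal.

1. Make three runs per otter, identical apart from `-p`. Use the unsplit `"4+25*2+4+6"` and the split `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Two matching split runs cannot tell you whether splitting caused a feature, so never skip the first.

2. Draw each otter's runs on the same axes and look for one recent step towering over those beside it. If any run lacks that spike, regard it as a likely artifact.

3. Keep the run in which such spikes are smallest. To rank runs, divide the suspect step's effective size by that of its taller neighbor, bearing in mind that no threshold has been validated. With three clean runs, keep the unsplit one. Do not penalize broad humps or favor the history you expected.

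4. Verify that the deep past matches across runs and that the chosen curves look alike within each group. Bootstrap each otter under its own pattern. Call a period unresolved if a lone spike remains in all three runs. Reserve explanations such as growth, structure or admixture for features that cover several steps and withstand the comparison.

5. Publish the chosen curves with your rule and each animal's pattern, and put the others in a supplement. Any recent coastal versus inland contrast must also show when the otters share a pattern.

The smoothest curve has not been shown to be the correct one, so test the younger portion with a multi-genome method such as SMC++. Whichever pattern you choose, do not rely on PSMC for about the last thousand generations.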